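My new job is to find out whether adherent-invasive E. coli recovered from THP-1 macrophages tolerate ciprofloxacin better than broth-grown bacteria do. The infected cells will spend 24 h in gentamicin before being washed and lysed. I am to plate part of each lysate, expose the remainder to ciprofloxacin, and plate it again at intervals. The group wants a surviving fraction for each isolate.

What could make a bacterium disappear between my two counts? I know that some of these isolates leave dying THP-1 cells alive and are then killed by gentamicin. That matters when someone compares lysates from successive days and calls the decline clearance.

My starting count, though, comes from the very lysate that I will treat. Anything that left earlier is absent from both numerator and denominator, and no intact macrophages remain during exposure. Earlier exit cannot masquerade as ciprofloxacin killing, so an ordinary time-kill experiment answers the question.

1. I'll determine each isolate's ciprofloxacin MIC and use the same multiple of it throughout, so that differences in susceptibility don't pass for tolerance.
2. At 24 h I'll wash off the gentamicin thoroughly and lyse with 1% Triton. I'll pellet the bacteria, wash away the detergent, and resuspend them in the exposure medium.
3. I'll put broth-grown bacteria of a defined growth phase through the same handling and bring them to a similar density.
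4. I'll plate each suspension immediately before adding the drug. Every later value depends on this baseline, so it gets replicate plates.
5. I'll incubate with ciprofloxacin at 37 °C and sample at 1, 3 and 5 h. An untreated portion will show whether the bacteria lose viability from handling alone.
6. I'll wash the drug out of each sample, dilute and plate it, and allow time for late colonies to appear.
7. I'll divide each count by its own baseline and plot the fractions on a log scale, marking the detection limit. Then I'll repeat with independent infections.

The result will describe the bacteria recovered at 24 h, which is the population I was asked about. I'll go ahead with the paired platings as planned and compare their killing curves with those of the broth cultures.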